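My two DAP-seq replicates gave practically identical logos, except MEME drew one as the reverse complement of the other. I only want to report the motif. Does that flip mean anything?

No, the flip means nothing. DAP-seq peaks have no strand, and MEME searches both strands and reports whichever orientation it happens to settle on, so your replicates found the same motif.

Report it in the orientation usually published for that factor's family. MEME's HTML output lets you reverse complement the logo before downloading it.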